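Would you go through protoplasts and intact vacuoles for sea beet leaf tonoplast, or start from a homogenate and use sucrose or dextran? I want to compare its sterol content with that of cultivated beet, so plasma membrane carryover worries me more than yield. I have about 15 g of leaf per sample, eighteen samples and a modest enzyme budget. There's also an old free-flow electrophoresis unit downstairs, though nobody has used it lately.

I would go through protoplasts and intact vacuoles. Plasma membrane is so rich in sterols that modest carryover could create your difference, and neither sucrose nor dextran reliably removes it from a homogenate.

To contain costs, pilot 5 g of each beet, finely sliced into 25 mL of 1% cellulase and 0.25% Macerozyme in about 0.6 M mannitol at pH 5.6. Digest for three to four hours, adjusting the mannitol if sea beet sap is more concentrated. Wash well, release the vacuoles by gentle osmotic lysis and float them through Ficoll steps, then burst them and pellet the tonoplast at 100,000 g. Eighteen samples at that scale need 4.5 g of cellulase.

Check that the pilot gives enough for GC-MS, and blot for plasma membrane H⁺-ATPase and V-PPase against a microsome dilution series. Carryover should be low and similar in both beets, so float again if needed. Also, saponification misses sterol glucosides, while acid hydrolysis can alter beet's Δ7 sterols, so measure the glucosides intact or cleave them enzymatically.

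If either beet digests poorly, switch both to microsomes, remove plasma membrane by two-phase partitioning and run the lower-phase membranes on sucrose. I would leave the electrophoresis unit alone unless someone experienced can revive it.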